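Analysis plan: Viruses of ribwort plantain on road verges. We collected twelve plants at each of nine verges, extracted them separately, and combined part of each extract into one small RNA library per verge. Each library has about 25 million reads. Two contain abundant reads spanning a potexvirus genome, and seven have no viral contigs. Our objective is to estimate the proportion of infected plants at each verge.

All nine verges will proceed to RT-PCR. We will not divide the strong libraries' counts by twelve to predict the signal from one infected plant. Yield varies with virus abundance and host silencing, and the seven blank libraries could come from mostly infected plants.

Candidates will comprise viruses assembled from any library and those recorded locally, including recent descriptions. We will map all libraries to all candidates and tabulate contigs, coverage and reads per million as descriptive results.

Each pool will be tested for each candidate, using primers checked against our assemblies and both positive and negative controls. We will sequence products to exclude host amplification and re-extract unexpected positives.

Wherever a pool amplifies, its twelve retained extracts will be tested separately. Prevalence will be positive plants divided by plants tested, with an exact 95% binomial interval. Neither symptoms nor read counts will enter this estimate.

If RT-PCR cannot be completed for a blank library, its entry will read "not detected by small RNA sequencing; number infected undetermined", with no interval.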